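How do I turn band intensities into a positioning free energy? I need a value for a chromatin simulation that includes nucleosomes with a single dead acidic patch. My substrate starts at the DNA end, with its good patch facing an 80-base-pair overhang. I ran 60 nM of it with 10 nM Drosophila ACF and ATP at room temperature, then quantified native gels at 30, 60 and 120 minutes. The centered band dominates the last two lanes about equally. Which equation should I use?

Most people would put the last lane into −RT ln(centered/end), but that would give your simulation a centering preference that probably isn't there. ATP-driven sliding yields at best a steady-state ratio, and you have not shown that yours has reached one.

ACF pushes this substrate toward its good patch, across the middle and toward the other end. It works as a dimer, so at most enzyme/(2 × nucleosomes), or one twelfth of your particles, carry a pair at once. Sliding should also slow as the DNA ahead runs short. The centered band can therefore linger for hours and fall only overnight or over days.

Repeat the course with added points at 4, 17, 48 and 90 hours. Beside it, run 150 nM ACF, sampled from 15 seconds, plus wild-type and no-ATP controls. That schedule has only qualitative support, so let your lanes decide. Use occupancies only if late samples several-fold apart agree and resemble the high-ACF reaction, and identify the occupied end by histone-DNA cross-linking. If the bands keep changing, give your model only a direction of movement.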